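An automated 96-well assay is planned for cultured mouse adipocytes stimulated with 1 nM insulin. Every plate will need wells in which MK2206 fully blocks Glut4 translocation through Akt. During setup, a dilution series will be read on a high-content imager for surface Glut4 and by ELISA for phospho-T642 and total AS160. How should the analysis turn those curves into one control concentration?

The curves come from different steps in insulin signaling, and in these cells translocation can stop while phospho-T642 persists. Dosing to the ELISA's floor can therefore use excess drug. Since labs disagree on this gap, we will check it by plotting both basal-subtracted responses as fractions of the insulin response in vehicle.

We will take the lowest concentration giving basal surface Glut4, regardless of leftover ELISA signal. We will adopt it once Akt2-W80A, which resists up to 1 µM, restores translocation there without altering it in drug-free wells.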